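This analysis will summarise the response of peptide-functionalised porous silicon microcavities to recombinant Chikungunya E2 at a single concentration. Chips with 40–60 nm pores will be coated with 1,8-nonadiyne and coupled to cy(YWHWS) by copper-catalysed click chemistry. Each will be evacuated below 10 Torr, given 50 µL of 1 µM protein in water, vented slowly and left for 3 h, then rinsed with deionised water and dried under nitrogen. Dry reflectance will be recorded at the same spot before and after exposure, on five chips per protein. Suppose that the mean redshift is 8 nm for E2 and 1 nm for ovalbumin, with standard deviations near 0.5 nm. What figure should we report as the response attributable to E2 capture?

The dry redshift reflects material left in the pores after rinsing. Reading the same spot before and after exposure removes differences in starting resonance, and drying both times removes the contribution of liquid in the pores. Both proteins are only several nanometres across, so both can enter 40–60 nm pores.

The main question is how much of the 8 nm would have appeared without E2. Three hours in water can oxidise porous silicon, and evacuation, rinsing and drying might leave small offsets. The nonadiyne layer limits oxidation, which would in any case shift the resonance towards the blue. The ovalbumin chips also undergo all the same steps, so their 1 nm shift includes these effects along with background adsorption of a protein of broadly similar size. Subtracting it accounts for the shared handling, and no separate water correction is needed.

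With five chips per protein and standard deviations near 0.5 nm, the standard error of the difference is about 0.32 nm. On eight degrees of freedom, this gives a 95% confidence interval of about ±0.7 nm. The difference is therefore far larger than the variation between chips.

We will show the individual shifts and both group means, and describe the result as the response of the complete functionalised surface at 1 µM. Assigning it to the particular peptide sequence would be a further claim requiring control-peptide chips, and estimating affinity would require a concentration series. Neither is needed for this summary.

We will report a net E2 capture response of 7 nm relative to ovalbumin, with a 95% confidence interval of approximately 6.3–7.7 nm.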